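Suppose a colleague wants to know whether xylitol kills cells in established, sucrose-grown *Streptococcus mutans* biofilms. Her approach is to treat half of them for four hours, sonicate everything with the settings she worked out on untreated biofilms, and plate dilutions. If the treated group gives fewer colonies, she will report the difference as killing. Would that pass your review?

Her settings were validated only on untreated biofilms. In an *irvR*-overexpressing strain, four hours of xylitol can make biofilms resist sonication, so hers may too. Each surviving clump yields one colony, which mimics killing.

She should sonicate about three biofilms per group and inspect the suspensions and growth surfaces microscopically. If clumps or residue remain, the first thing to try is lengthening sonication stepwise, imaging and plating both groups each time. Both then get the shortest routine that disperses the tougher group without lowering viability. If none does, she should choose a readout that needs no single cells.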